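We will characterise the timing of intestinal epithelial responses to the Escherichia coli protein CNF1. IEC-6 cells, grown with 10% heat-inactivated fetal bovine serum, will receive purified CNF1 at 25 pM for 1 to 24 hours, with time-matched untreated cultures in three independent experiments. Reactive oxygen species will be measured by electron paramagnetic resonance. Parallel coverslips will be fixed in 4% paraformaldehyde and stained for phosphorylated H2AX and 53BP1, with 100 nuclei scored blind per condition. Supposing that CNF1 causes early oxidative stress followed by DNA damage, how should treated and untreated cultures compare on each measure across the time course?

Let's follow a cell from the moment of dosing. CNF1 binds, is endocytosed and reaches the cytosol, where it deamidates Rho-family GTPases and locks them on. Entry takes time, but the enzyme acts catalytically, so a picomolar dose is plausible. Active Rac can then stimulate oxidant production, while DNA lesions and repair foci take longer to accumulate.

Does our cell also respond to endotoxin in the preparation? At roughly 110 kDa, 25 pM CNF1 is about 3 ng/ml. Even contamination at 1% by mass would supply only about 30 pg/ml of lipopolysaccharide, whereas stressing intestinal epithelial lines generally takes far more, often micrograms per millilitre. We would need a grossly contaminated preparation, so this is an unlikely explanation.

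Our cell also keeps cycling while it waits. Normal replication produces some phosphorylated H2AX, and by 24 hours CNF1 can disrupt division and enlarge nuclei, which could inflate foci per nucleus. That matters for the exact size of the late effect, but it should not by itself produce a clear rise in colocalised H2AX and 53BP1 foci per nuclear area. Fixation preserves those foci at the chosen time, and the time-matched cultures give us the cycling background.

On the stated hypothesis, we should see the EPR signal rise above untreated levels first, within the first few hours, and then perhaps plateau or decline. Phosphorylated H2AX and 53BP1 should be near control levels at the earliest times and rise afterwards, with more positive nuclei and more foci in treated cultures at the later points towards 24 hours. Untreated cultures should stay at a low, fairly steady baseline on both measures. That would establish the proposed order, while showing that the oxidants cause the damage would take an antioxidant rescue.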